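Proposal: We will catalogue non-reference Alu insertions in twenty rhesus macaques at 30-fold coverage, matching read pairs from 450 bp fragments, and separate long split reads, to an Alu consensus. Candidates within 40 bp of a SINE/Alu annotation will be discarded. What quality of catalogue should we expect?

Review: The search works by resemblance, but the cleanup works by name and a fixed distance. Such filters leak wherever a relative carries another name, or the evidence reaches beyond the margin.

Alu descends from 7SL RNA, whose copies are labelled srpRNA, and unusually long fragments entering a reference Alu can suggest an insertion hundreds of bases away. Both produce false calls in humans, so I suspect your catalogue would be inflated too.

Exclude every candidate within 200 bp of a 7SLRNA annotation. For calls resting only on pairs, widen the Alu margin to one fragment length, starting from an upper percentile of your measured distribution. Spare long, uniquely anchored split reads this wider mask. Since these widths come from human data, plot macaque call density against distance to each annotation, by evidence type, and pad until any excess disappears.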